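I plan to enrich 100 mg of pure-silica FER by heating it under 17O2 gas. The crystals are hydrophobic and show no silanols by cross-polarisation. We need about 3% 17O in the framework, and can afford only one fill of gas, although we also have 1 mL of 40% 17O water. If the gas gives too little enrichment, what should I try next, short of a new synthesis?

You seem to have passed over one source of label because the solid won't soak it up. Filling pores and exchanging atoms are separate matters, though. Small amounts of a liquid can enter and react reversibly with the walls, gradually replacing their atoms without demolishing them.

Your water can do that to the Si–O–Si links, so writing it off could cost you an unnecessary synthesis. Pure-silica zeolites exchange oxygen with liquid water at room temperature, even with no detectable silanols, and their diffraction patterns and 29Si spectra may hardly change.

Stir the powder with the water in a sealed vial for seven days, then dry it at 80 °C. FER exchanges relatively little, about a tenth of its oxygen, so from natural abundance expect around 4% 17O. That is a rough guide and leaves little margin. Don't count on a second week doubling it, because uptake can level off.

Compare the dry powder's short-flip-angle signal per milligram with a standard of known enrichment, treating the figure as approximate. Then use triple-quantum MAS to confirm that the label is in the framework.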